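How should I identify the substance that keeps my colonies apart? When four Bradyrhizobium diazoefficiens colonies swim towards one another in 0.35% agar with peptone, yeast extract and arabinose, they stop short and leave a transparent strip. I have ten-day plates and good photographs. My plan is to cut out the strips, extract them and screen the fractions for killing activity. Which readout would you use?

Most people would start with a killing assay, reasoning that the strip looks empty and density must drop steeply past the visible edge. However, such strips can contain about 10⁸ CFU/ml. Even clear agar 4 mm outside the colonies can hold about 10⁷, roughly 100 times what an exponential extrapolation suggests. The cells may be alive with their growth and swimming suppressed, which a killing screen would miss.

Those figures come from one strain, so count yours first. Disperse 100 µl of strip in 900 µl of sterile diluent by vortexing for 30 seconds, shaking for 10 minutes and vortexing again. Spot triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶. After about five days, divide colonies per drop by (0.02 × total dilution) to get CFU/ml. Also do live/dead staining and transfer some strip to fresh medium to test for outgrowth.

If the cells are mostly alive, screen for reduced growth and motility. Remove the bacteria before extracting, or you will extract their contents too, and take blank agar from an uninoculated plate.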